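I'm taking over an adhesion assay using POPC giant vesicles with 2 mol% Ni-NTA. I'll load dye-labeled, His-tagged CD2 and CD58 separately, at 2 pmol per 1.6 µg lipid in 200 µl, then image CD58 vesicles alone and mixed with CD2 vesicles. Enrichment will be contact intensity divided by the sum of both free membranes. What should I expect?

Overlapping membranes look brighter anyway, but the summed denominator cancels that.

I am, though, counting on a lone protein to be passive against itself. Alignment on membranes probably lets weak self-attractions combine, and refolded, labeled class I peptide-MHC can stick such vesicles together unaided, mimicking receptor binding.

That takes a protein with some tendency to self-bind, which the tag and dye don't automatically confer. Mine are CD2 and CD58, and neither behaves that way on this membrane at this loading.

I expect about 1 for CD58 alone, and more than 1 where CD2 meets CD58. I'll incubate for 30 minutes, subtract background as usual, and read the increase as CD2–CD58 binding.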